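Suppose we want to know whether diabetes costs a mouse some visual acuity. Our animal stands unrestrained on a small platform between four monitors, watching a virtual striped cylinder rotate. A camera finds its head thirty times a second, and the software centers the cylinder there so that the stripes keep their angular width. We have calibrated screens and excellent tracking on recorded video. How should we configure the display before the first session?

You probably want the cylinder to follow instantly. But shifting it expands the stripes on one side, and sudden expansion can resemble an approaching object. The mouse flinches, the cylinder follows, and the mouse flinches again. You might mistake that disrupted performance for poor vision.

So make the cylinder slow on purpose. Center it on the average of the last 20 head positions, about 0.7 seconds of data. Keep stripe rotation and the head angles you score out of that average.

Now tune with live mice, because your video cannot be startled. Log head and center positions, and look for jerks that follow a shift and cause another. Lengthen the window until those bouts stop, then use it for diabetic and control animals alike.

What does the lag cost? The fractional error in spatial frequency is at most roughly the offset divided by screen distance. Ten millimeters at 250 gives four percent, which vanishes when the mouse settles.

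The evidence for this loop is qualitative, so trust your animals over my starting number.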